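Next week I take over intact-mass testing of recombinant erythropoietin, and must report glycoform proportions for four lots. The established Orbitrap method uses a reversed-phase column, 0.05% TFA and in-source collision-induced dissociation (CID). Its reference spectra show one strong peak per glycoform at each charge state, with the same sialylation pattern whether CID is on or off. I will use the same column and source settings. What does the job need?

My concern with TFA would be adducts splitting the signal. They can survive in-source CID, as is known from one setup for intact human chorionic gonadotropin, where minimum-energy All Ion Fragmentation removes most of them. But in-source CID does work for some glycoproteins, and these reference spectra show single, strong peaks. The matching pattern with CID off also answers my worry about stripping sialic acids. Changing the mode or the acid would solve nothing here. I'll run all four lots with the established method, leaving in-source CID on.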